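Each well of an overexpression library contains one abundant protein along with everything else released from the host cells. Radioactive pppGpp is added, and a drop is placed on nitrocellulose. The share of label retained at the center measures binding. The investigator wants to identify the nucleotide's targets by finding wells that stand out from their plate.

Retained label includes binding by GTP-binding proteins, which can obscure selective targets. Unlabeled GTP multiplies apparent Kd at shared sites by 1 + [GTP]/Kd(GTP), so it should suppress that background, along with genuine dual binders. Competing only the hits leaves obscured targets untested.

Therefore, screen every well both with and without 100 µM GTP. Calculate Z = (fraction bound − mean)/standard deviation per plate and condition, excluding controls, and advance wells above 2.5 in either. Evidence for extra discoveries is limited, so check raw fractions and confirm with purified protein.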